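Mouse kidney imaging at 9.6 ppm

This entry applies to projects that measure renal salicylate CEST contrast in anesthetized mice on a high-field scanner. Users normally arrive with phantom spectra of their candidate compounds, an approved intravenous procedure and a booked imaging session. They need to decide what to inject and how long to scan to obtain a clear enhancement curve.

1. Compare aspirin DL-lysine with equimolar sodium salicylate in vivo, whatever the phantoms show. Tubes miss both delivery and the rapid esterase cleavage that makes aspirin visible. Expect the precursor to rise sooner and give around three times the kidney contrast, but verify this locally because supporting data are limited.
2. Make a fresh 300 mM solution in sterile water, since aspirin hydrolyzes on standing. Confirm tolerability, because 100 µL delivers roughly 240 mg/kg of aspirin.
3. Record a B0 map, unsaturated M0 images and ±9.6 ppm baselines so that enhancement has a reference. Saturate at 6 µT for 3 seconds, repeating every 10 seconds.
4. Inject 100 µL intravenously and alternate offsets for 60–70 minutes. Either agent peaks at 30–40 minutes, so stopping early makes both look weak.
5. Compute ST = 1 − Mz(+9.6 ppm)/M0 from the saturated signal Mz, then subtract mean baseline ST to remove tissue background.
6. Apply a moving average of about 20 images to reduce motion noise, using fewer if it blurs the rise. Check for drift by confirming that muscle remains near baseline.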